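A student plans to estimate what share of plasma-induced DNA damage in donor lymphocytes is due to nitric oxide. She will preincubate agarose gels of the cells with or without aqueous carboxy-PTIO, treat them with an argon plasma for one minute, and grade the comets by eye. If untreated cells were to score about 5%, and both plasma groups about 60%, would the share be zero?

Write each score as a sum, ignoring saturation for simplicity. Let B be background, P plasma damage, f the fraction of P prevented, and A the damage from applying the scavenger.

Plasma alone gives B + P.

Plasma with scavenger gives B + A + (1 − f)P.

Their difference is fP − A, which measures protection only when A is negligible. Equal scores therefore cannot establish that f is zero.

A can be large. Although carboxy-PTIO shields naked DNA, applying it from a 1 mM distilled-water stock for half an hour at 37 °C leaves embedded human lymphocytes near 60% damage, exposed or not. Findings vary among laboratories, with no added damage or less damage in some other systems, so A must be measured locally.

Setting P to zero isolates it. Compare unexposed scavenger-treated gels with identically handled buffer and vehicle gels, alongside a positive control. A large A cannot simply be subtracted, since a high, flat response would then imply f = 1.

She should therefore calculate protection if the scavenger-only gel is clean, and otherwise report nitric oxide's share as undetermined.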